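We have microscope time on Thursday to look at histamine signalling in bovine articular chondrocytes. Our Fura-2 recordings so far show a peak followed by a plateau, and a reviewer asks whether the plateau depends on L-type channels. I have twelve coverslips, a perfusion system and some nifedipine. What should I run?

Most people would preincubate with nifedipine and compare plateaus. However, just 1 µM can elevate Ca²⁺ in certain non-excitable cells, distorting the baseline and possibly emptying stores. Whether your chondrocytes react this way needs testing.

Begin Thursday with 50 mM KCl in place of equimolar NaCl. Cells that answer histamine but not potassium probably aren't using L-type channels. If potassium works, capture two minutes of baseline on new coverslips, then the entire five-to-ten-minute nifedipine exposure before histamine. Should Ca²⁺ climb beyond matched vehicle, nifedipine cannot answer your reviewer, even after subtracting its trace.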